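A hasty reader sees a dim red halo in a plant root and concludes that a promoter is weakly active there. But some mCherry reporter, though addressed to an internal compartment, stays free and travels between cells, lighting up neighbours that need not have made it.

A protein gel can deceive similarly. A rabeprazole-type probe binds one subunit through a bond that free thiols can attack, and may end up on another, which is mistaken for the target. Both signals survive beyond the setting that gave them meaning.

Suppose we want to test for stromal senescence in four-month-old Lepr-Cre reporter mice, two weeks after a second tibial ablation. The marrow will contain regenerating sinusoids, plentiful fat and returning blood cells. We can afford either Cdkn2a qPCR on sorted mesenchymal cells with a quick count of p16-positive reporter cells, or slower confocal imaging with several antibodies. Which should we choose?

Notice that the count trusts a persistent tag to define a cell type, although persistence lets tags appear outside their original population. Match the parts:

| Case | Label | Intended bearer | Unexpected bearer |
|---|---|---|---|
| Root | mCherry | Expressing cell | Neighbour |
| Complex | Probe | Target | Partner |
| Marrow | Reporter | Stroma | Descendant adipocyte |

The marrow label is inherited, so there is no escape to prevent. Unless descendants are distinguished, stromal senescence will be overestimated.

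Learn this particular fact: after repeated injury, p16 and SA-β-gal sit chiefly in adipocytes. Sorting loses most of these, so transcripts and counts can both rise while describing different cells. Choose imaging, and combine p16 with perilipin and LepR antibodies. Trace each positive nucleus to its owner through a z-stack. Tabulate abundance and percentage positive for each type in each mouse, and require an increased percentage within perilipin-negative, LepR-positive stroma before calling the response stromal.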